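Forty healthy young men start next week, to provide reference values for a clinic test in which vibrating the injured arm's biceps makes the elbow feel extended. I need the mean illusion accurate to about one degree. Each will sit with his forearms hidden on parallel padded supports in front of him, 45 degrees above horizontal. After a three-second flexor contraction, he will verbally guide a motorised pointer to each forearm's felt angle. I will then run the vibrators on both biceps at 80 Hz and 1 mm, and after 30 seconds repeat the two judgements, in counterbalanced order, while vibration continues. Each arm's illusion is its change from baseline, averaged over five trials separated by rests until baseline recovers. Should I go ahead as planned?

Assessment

With forty men, a between-person standard deviation of three degrees would give a 95% interval of about one degree either way, and four degrees would give about 1.3. Sampling is therefore roughly adequate, but leaves us little room for systematic error.

Muscle history could supply such an error, because slack in spindle fibres alters both felt position and sensitivity to vibration. The flexor contraction puts each biceps into a repeatable state, however, and waiting for baseline recovery limits carryover. Pointer bias should largely subtract out, while counterbalancing spreads any growth of the illusion between judgements evenly across the arms. Neither history nor measurement seems likely to cost us a degree.

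That leaves the assumption that each arm is felt independently. The clinic vibrates one biceps, whereas we would vibrate both. Pointing to each forearm avoids using the other as an explicit reference, but the brain still combines information from the two, and is sensitive to their difference when they lie side by side. Vibrating one arm creates such a difference, with the quiet arm signalling that nothing has moved. Vibrating both removes the difference and supplies two agreeing signals of extension. Losing the contrast could shrink the illusion, while the agreement could enlarge it, so we cannot safely correct for this afterwards. If the illusion were ten degrees, an influence of only 10 to 20% from the other arm would shift it by one or two. Because that influence appears only during vibration, baseline subtraction would miss it, and averaging more trials or men would preserve it.

We should change the protocol before next week and vibrate one biceps at a time, counterbalancing sides, with the other arm resting as it will in the clinic. The size of the bilateral bias is uncertain, but it could quite plausibly exceed our whole tolerance, and avoiding it costs only a longer session.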